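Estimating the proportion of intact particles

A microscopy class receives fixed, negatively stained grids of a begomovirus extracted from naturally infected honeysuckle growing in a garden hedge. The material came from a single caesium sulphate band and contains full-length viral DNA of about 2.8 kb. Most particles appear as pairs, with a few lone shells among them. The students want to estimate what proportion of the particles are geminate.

These particles were assembled during a natural infection, which yields almost entirely geminate capsids. The pairs can therefore be counted as geminate in the ordinary way.

More care is needed when coat protein is expressed separately, alongside replicating full-length DNA. That arrangement also produces doubles, which are two distinct isometric shells lying together. Even a protein unable to build the geminate interface can make them in abundance and band like wild type, so in such work only pairs with a straight junction across their full width qualify. The honeysuckle sample has full-length DNA, but its coat protein came from the virus's own infection, and a separate tally of doubles is unnecessary.

Choose fields at random from several grid squares, passing over areas too crowded to resolve. Count each pair as one particle and each lone shell as one particle. Divide the number of pairs by the total, and report this fraction with the number counted. The figure describes the extracted preparation, since handling may have broken some capsids.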